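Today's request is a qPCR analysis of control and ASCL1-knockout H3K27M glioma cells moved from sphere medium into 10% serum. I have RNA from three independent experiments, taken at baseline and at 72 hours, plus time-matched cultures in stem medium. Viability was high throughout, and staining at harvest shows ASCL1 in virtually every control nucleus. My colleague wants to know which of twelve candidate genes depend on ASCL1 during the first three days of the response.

An early harvest would worry me if we were asking about lasting stemness. That takes four to five weeks in serum, a count of returning spheres, and separate fractions, because attached controls can silence the factor and mimic knockouts. Here, though, the question ends at 72 hours, when the controls still have the protein. These samples give the contrast we need. I will normalize to stable reference genes, calculate ΔΔCt against the matched stem-medium cultures, and compare genotypes across the three experiments, correcting for twelve tests.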